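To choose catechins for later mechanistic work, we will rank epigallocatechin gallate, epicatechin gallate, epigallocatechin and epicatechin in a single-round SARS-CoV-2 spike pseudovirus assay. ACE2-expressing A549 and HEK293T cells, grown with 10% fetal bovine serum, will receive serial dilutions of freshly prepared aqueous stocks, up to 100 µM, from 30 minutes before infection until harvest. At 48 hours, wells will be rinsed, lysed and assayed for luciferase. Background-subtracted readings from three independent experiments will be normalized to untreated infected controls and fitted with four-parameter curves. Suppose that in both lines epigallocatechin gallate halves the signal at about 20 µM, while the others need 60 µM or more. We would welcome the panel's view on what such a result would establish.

Catechins oxidise in culture medium and bind serum albumin, so free concentrations will fall below nominal ones. Could that create the ranking? Epigallocatechin gallate is among the least stable and most strongly bound of the four, so these losses should work against its lead. Peroxide from oxidation is also an unlikely sole explanation, since epigallocatechin generates it readily yet is much weaker.

A reproducible margin of at least threefold in both lines would establish epigallocatechin gallate as the most potent of the four at reducing reporter signal under these conditions. That justifies choosing it for the mechanistic work, which can then distinguish entry inhibition from effects on cell health or reporter expression.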